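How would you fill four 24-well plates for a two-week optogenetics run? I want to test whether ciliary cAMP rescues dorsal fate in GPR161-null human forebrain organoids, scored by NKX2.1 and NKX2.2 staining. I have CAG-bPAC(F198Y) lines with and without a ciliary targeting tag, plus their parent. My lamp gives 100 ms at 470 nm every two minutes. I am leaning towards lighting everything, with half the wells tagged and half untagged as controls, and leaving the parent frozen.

Thaw the parent, and keep two of the plates dark. With that promoter and light schedule, untagged bPAC also reduces NKX2.1- and NKX2.2-positive progenitors in GPR161-null forebrain organoids. Your proposed layout would compare two dorsalising treatments, so a real rescue could look like no effect.

Put eight wells of each of the three lines on every plate, mixing their positions. Light two plates, shield the other two, and feed and stain them all together.

Your main comparison is each construct's lit ventral fraction against its own dark fraction. Expect a fall in both bPAC lines. Then compare the lit untagged line with the lit parent, where a lower fraction confirms that it is not inert. Light alone does not shift fate in these organoids.

If the tagged line responds, you can say that ciliary bPAC is sufficient, though that doesn't show the cAMP has to come from cilia. Mark the lit untagged wells as treated on your plate map, and run all six conditions.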